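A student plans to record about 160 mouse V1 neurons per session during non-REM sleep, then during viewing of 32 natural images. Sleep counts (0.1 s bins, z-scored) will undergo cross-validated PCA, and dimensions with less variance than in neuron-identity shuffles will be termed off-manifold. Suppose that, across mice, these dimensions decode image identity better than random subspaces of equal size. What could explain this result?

During non-REM sleep, a V1 neuron is repeatedly swept through active and silent periods with its neighbours. Their summed activity varies greatly, while differences between them vary little. After waking, the same cell still receives shared arousal and movement input, but each image also drives it according to its own tuning, separating it from its usual partners.

One concern is that the quiet dimensions simply identify cells that are silent in sleep and respond to images. However, z-scoring gives every included neuron unit variance. A rarely firing, independent cell therefore contributes variance near the shuffle level, and falling below that requires correlations that cancel. Such cells would have to dominate these dimensions to explain the result, which is unlikely, especially as most V1 neurons keep firing during sleep. Comparing loadings with sleep firing rates would confirm this.

The likeliest explanation is that images evoke selective, fairly sparse responses among neurons that otherwise fluctuate together. The off-manifold dimensions take differences between those neurons, cancelling shared fluctuations while retaining image information. Random subspaces admit more shared noise and so decode less well. This supports a real separation between visual signals and internally generated activity, without establishing that downstream areas use it.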